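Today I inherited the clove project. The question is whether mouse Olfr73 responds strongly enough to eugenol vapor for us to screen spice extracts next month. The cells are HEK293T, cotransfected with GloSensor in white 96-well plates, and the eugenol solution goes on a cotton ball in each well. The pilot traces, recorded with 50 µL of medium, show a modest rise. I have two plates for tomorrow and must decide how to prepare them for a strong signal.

My instinct is to aspirate down to 20 µL, giving eugenol less water to cross. But diffusion alone points the wrong way here, and I should expect that change to leave only around a third of my signal. A shallow layer may stress the cells, and whatever I aspirate takes luminescent substrate with it, though the actual cause is unsettled. Both plates will therefore stay at 50 µL per well, controls included. I will check that the multichannel delivers evenly, since an underfilled well could look like a poor response to eugenol.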